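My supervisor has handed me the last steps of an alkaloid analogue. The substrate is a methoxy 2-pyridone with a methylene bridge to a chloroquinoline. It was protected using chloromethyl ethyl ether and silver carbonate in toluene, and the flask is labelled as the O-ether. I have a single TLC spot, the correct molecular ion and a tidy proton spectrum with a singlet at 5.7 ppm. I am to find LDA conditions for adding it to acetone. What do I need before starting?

The O- and N-protected isomers have identical masses, and both can give that singlet, so nothing in my file supports the label. The preparation actually argues against it. Silver favours oxygen with ordinary alkyl halides, but with this chloromethyl ether it can give only N-alkylation. I should assume that my clean spot is probably the N-isomer.

That matters because the N-isomer can turn the usual wine-purple with LDA and still give no adduct, presumably because its anion is too stabilised. I could waste weeks trusting that colour.

First I will record carbon, HSQC and HMBC spectra. A protecting-group methylene near 91 ppm means oxygen, while 71–78 ppm points to nitrogen. Correlations from its protons to both carbons flanking nitrogen would confirm the wrong isomer. In that case I will redo the protection before touching the lithiation.

1. I will dissolve a little unprotected pyridone in dry DMF at about 0.3 M, with no silver.
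2. In the hood, I will add 2 equivalents of DIPEA and then 3 of chloromethyl ethyl ether, which is a volatile carcinogen.
3. I will stir for about 3 hours at room temperature, add water and extract with ethyl acetate.
4. I will measure the crude ratio by NMR, separate on silica starting with 9:1 hexanes/ethyl acetate, and check the carbon shift again.

I can hope for about four parts O-ether to one part N-isomer. The evidence is thin and the cause unproven, so my own crude ratio decides. If it disappoints, I will change solvent polarity first, remembering that less polar solvents tend to favour nitrogen.

With verified O-ether, I will use 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, then allow 5 hours with dry acetone. I will scale up only after seeing adduct in the crude spectrum.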